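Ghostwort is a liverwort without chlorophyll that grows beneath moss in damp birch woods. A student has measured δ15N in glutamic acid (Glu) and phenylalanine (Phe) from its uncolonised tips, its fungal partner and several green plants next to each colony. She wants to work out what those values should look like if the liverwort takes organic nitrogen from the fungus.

Follow the nitrogen from local autotrophs, whose values are G and P, with G − P ≈ −8.4‰.

Fungal metabolism mainly enriches Glu, giving approximately G + 6.5 and P − 0.7.

The recipient then adds shifts g and p. In an animal, p would be negligible. In a mycoheterotroph, g is small and p is roughly 10–20‰, possibly because deamination for phenylpropanoid synthesis leaves heavier Phe behind.

Enrichments over the autotrophs are thus εGlu ≈ 6.5 + g and εPhe ≈ p − 0.7. Substituting into trophic position gives:

TP = (Glu − Phe + 8.4)/7.6 + 1 = 1 + (εGlu − εPhe)/7.6.

Two large enrichments cancel, mimicking autotrophy.

She should therefore retain both terms, calculating each ε as liverwort minus the neighbours' mean, and obtaining g and p as liverwort minus measured fungus. Uptake predicts that both ε values exceed reference variation and that p exceeds g.

The mechanism is untested and the offsets are tentative, particularly for liverworts. A labelled nitrogen experiment would test transfer directly.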